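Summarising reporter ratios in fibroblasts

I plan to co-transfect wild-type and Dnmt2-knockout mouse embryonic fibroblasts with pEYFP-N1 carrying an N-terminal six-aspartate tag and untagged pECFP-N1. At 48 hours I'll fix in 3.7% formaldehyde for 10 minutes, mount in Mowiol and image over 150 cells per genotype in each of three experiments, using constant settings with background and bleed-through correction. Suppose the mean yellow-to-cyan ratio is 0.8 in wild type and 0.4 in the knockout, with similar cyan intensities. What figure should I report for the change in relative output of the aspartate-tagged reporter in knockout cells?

The knockout ratio relative to wild type is 0.4 divided by 0.8, or 0.5. For that figure to mislead despite the planned corrections, something other than reporter abundance would have to alter yellow relative to cyan differently in the two genotypes.

One candidate is sample preparation, which background and bleed-through corrections cannot check. EYFP is sensitive to pH and chloride, and fixation can dim the two proteins unequally. However, fixed cells in the same buffered mountant largely lose their original ionic differences, and any proportional dimming shared by both genotypes cancels. Preparation would have to halve yellow brightness selectively in knockouts across three experiments, which is implausible with matched handling.

Another is unequal delivery of the separate plasmids. Their proportions vary between cells, but plasmids with essentially the same backbone and promoter, delivered in one mixture, have little reason to differ twofold on average between genotypes. Similar cyan intensities also argue against a rising denominator or a large general difference in expression.

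The figure to report is therefore a 50% reduction in the normalised output of the aspartate-tagged reporter, or 0.5 times the wild-type level, with uncertainty calculated from the three experiments. This describes steady-state reporter output at 48 hours. Assigning the reduction specifically to translation of the aspartate run would be a further claim, but the figure does not depend on it.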